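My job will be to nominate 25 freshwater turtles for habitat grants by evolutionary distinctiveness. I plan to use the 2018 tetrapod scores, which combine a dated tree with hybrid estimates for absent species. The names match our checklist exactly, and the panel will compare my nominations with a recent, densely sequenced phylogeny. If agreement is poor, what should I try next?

The obvious worry is mismatched taxonomy, but the names already agree with our checklist.

More interesting is that one column contains both direct calculations and predictions from other cases. A predictor carries the habits of the class it was developed on. CT software does this when its body-size correction, designed for iodine, overcorrects calcium, whose signal depends less on size.

My iodine would be the sequenced species. The hybrid averages about right when those are removed at random, but turtles that are really missing probably aren't a random sample, and many of their scores appear inflated. They could take grants from more distinct species. Scaling everything down would leave the order unchanged and spoil tree-derived scores that may be fine.

So I won't treat imputed and tree-derived scores as interchangeable. Experience differs between labs, and I need my own check. I'll label each score's origin, fix the recent phylogeny's topology, constrain missing species to their genus or family, and sample complete dated trees. I'll calculate fair-proportion scores with picante::evol.distinct and compare median log(old/new) between the groups, expecting about zero for tree-derived entries. Finally, I'll rank the whole clade by median score, filter to freshwater species, and report how often each nominee makes the top 25.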